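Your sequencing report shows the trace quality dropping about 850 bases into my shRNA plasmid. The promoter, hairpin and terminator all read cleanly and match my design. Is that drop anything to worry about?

No, that's normal. A Sanger read usually gives about 700 to 900 good bases, after which the longer fragments become harder to separate and the peaks broaden and overlap. A drop at around 850 is simply the end of the useful read and doesn't suggest a fault in your plasmid.

When a hairpin causes sequencing trouble, the signal typically collapses at the stem. Yours reads cleanly through the promoter, hairpin and terminator and matches your design, so the cassette is confirmed. Trim off the poor tail and ignore any apparent mismatches in it.

You'd only need another primer or whole-plasmid sequencing if you had also changed something beyond the read. Otherwise, save a glycerol stock of this clone and go ahead with your experiment.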